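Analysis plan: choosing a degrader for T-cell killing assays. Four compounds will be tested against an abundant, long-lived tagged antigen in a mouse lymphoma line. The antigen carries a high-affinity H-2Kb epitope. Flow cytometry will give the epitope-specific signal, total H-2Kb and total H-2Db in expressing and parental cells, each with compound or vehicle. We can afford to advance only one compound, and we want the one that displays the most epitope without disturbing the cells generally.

Compounds will be ranked by treated-to-vehicle epitope signal, after subtracting stained parental-cell fluorescence. We will neither divide by total H-2Kb nor exclude compounds for raising it. Peptide supply can limit surface class I, so rapid degradation may add complexes, and either rule could penalize the best compound. Totals will be reported separately, since a rise is not guaranteed. An increase confined to H-2Kb in expressing cells will support greater peptide supply. An increase in parental cells will flag an antigen-independent effect, and a rise in both allotypes will prompt further investigation.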